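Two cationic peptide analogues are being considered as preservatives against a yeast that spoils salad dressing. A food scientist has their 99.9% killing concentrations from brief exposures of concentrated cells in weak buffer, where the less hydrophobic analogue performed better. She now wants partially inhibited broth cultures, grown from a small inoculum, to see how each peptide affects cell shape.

A killing concentration reflects the assay's salt, cell density, duration and endpoint as well as the peptide. Moving to broth changes all four.

Salt screens the attraction between peptide and cell, raising the dose required. Fewer cells, more time and a growth endpoint all tend to lower it. A hydrophobic, tryptophan-rich peptide may suffer so little from salt that these effects balance. An analogue more dependent on charge may need tens of times more. It follows that no common multiplier is dependable, and that a tolerant peptide's sublethal dose can fall below its buffer killing concentration.

She should therefore compare killing in saline, then titrate each peptide twofold from about 0.4 to 100 μM with her actual broth, inoculum and incubation time. The concentration lowering XTT reduction by 90%, divided by two to four, gives each starting dose. A dilution plate beside the main cultures should confirm substantial growth below control levels, with most membranes intact.

Support for this pattern is narrow and comes from C. albicans, so her own curves must decide. Dressing itself would need separate testing.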